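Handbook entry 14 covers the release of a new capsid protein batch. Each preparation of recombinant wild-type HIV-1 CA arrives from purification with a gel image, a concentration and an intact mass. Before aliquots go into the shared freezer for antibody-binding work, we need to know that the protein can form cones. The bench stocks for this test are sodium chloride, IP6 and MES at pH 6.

1. Read the label, because HIV-2 CA generally fails in NaCl and needs 1 M glutamate at pH 7.0 for cones and tubes. These batches are HIV-1, so the bench stocks are appropriate.
2. Incubate 250 µM CA in 50 mM MES, 100 mM NaCl and 5 mM IP6 for an hour at 37 °C, since IP6 at pH 6 favors HIV-1 cones.
3. Inspect a stained grid before release, because aggregates also look cloudy. Experience with these salts varies between laboratories, so verify each batch directly.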